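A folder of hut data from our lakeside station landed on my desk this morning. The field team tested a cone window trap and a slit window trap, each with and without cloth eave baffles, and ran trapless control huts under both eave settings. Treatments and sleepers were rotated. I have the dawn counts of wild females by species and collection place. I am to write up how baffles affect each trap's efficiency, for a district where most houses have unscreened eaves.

My first impulse is to calculate each trap's share of its hut's catch and credit any increase to mosquitoes turned back at the eaves. But these mosquitoes had to get past the cloth on their way in. If it deters them, the room holds fewer at dawn, and the share could go up by something like 20 points with a level or even falling trap catch. Rotation would not remove that effect, because it travels with the baffles.

I will therefore begin by laying out the trap count T, the room count R and their sum per hut-night. Each trap design and eave setting gets its own row, with anophelines and culicines in separate tables.

Next I will fit count models with terms for hut, sleeper and date, to get baffled-to-open ratios and confidence intervals for all three quantities. The T ratio is my headline, since it alone says whether a trap collected more.

Only then will I look at T/(T+R). Its pooled odds ratio is the T ratio over the R ratio, so I can see how much of any shift belongs to the room.

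The wording follows from there. Where T goes up and the sum is steady or larger, I can call diversion plausible. Where T stays put or declines and R falls, I will attribute a higher share to fewer mosquitoes in the room and say that increased capture was not demonstrated. A shrinking sum would hint at restricted entry, although we never observed entry itself.

The controls need the same scrutiny. If baffles lower their catch, an unchanged trap will look far better against them, so I will print their counts beside those percentages.

For the district, I will quote open-eave performance and note that it leaves out escapees.

I should not assume the outcome. The evidence behind this worry is modest, and labs have not all seen the same thing. I will check each trap separately and say so if the intervals still allow a useful gain.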